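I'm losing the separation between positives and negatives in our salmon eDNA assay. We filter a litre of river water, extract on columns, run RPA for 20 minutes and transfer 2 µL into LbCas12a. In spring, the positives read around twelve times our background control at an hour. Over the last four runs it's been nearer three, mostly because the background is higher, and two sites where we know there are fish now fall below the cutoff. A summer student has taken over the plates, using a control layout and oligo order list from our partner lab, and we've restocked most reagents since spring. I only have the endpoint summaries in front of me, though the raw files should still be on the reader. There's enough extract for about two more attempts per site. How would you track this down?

My first suspicion is that the background control changed with the partner lab's layout. Save your extracts while you compare what goes into that well, the oligo specifications and the raw curves against spring's.

1. If the background well climbs while ordinary no-template wells stay flat, look for a supposedly uncleavable probe in a target-containing reaction. Activated LbCas12a can cut even fully phosphorothioate or 2'-O-methyl probes, so locked nucleic acid (LNA) at every position is safer for an uncut control. Protection may differ between labs, so check any such probe with and without target. Use a no-template RPA with the normal reporter as background.
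2. If no-template wells climb, suspect amplicon carryover, especially if Cas12a mix without RPA product stays flat. Use fresh reagents and separate setup from opening amplified tubes.
3. If background starts high and stays level, suspect a different quencher, free dye or excess reporter. Compare old and new lots at the same gain, and reorder to the spring specification if they differ.
4. If reporter in buffer alone climbs, replace the buffer, water and reporter aliquot, since that indicates nuclease.

Next, run both layouts side by side with the student, using blanks and a dilution series of known salmon DNA. If positives are also weaker, swap restocked reagents individually, starting with the RPA kit and crRNA.

Retest the sites only once separation returns, treating those two as inconclusive meanwhile. If the last four plates included clean no-template wells with normal reporter, recalculating against those may rescue them without using any extract.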